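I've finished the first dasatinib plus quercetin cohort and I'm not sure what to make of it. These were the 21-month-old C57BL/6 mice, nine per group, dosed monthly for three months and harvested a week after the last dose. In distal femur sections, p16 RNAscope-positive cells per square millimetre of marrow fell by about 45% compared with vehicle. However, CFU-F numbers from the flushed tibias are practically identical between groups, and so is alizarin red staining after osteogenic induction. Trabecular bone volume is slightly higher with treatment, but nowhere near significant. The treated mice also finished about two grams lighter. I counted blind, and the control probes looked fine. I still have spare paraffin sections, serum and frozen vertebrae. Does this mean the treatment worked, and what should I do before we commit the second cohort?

It probably reduced p16-expressing cells, but you haven't yet shown senescent cell clearance or a benefit to bone. A blinded 45% drop is encouraging, provided it holds with each mouse as one data point.

The flat functional results don't contradict it. My first suspicion is that many of the lost cells were myeloid, since marrow macrophages can express p16 without being senescent. Flushing also leaves behind osteocytes and much of the endosteal stroma, and culture selects for cells that still divide. Finally, nine mice per group will miss modest bone effects, especially as little distal femoral trabecular bone remains at 24 months.

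Start by re-expressing your counts per nucleated cell, since changes in fat or cellularity alter counts per area. Then use the spare sections for p16 RNAscope with Lepr or Cxcl12, plus Ptprc, and score osteocytes separately. Marrow adipocytes can also carry p16, and their flattened nuclei can pass for stroma. Their share in ageing is uncertain, so co-stain for perilipin and count them on their own. Add an independent marker, ideally telomere-associated damage foci, or lamin B1 loss if that's impractical.

Scan the vertebrae by micro-CT, as they retain more trabecular bone. Keep one per mouse frozen for Cdkn2a (p16-specific), Cdkn1a, Il6 and Mmp3 qPCR, and run serum P1NP and CTX, since turnover can shift before bone volume does.

Check the weight records too. Dips after each dose suggest poor tolerance, whereas gradual divergence could be fat loss or reduced intake, which can itself lower senescence markers.

If stromal cells or osteocytes show a fall in both markers, go ahead. I'd make vertebral bone volume the primary endpoint, calculate group size from your observed variance with about 20% extra for deaths, and treat for at least four months. Record food intake, give calcein nine and two days before harvest, and digest the bones for CFU-F.

If the loss is mainly haematopoietic, pilot fortnightly dosing in a few mice before spending a full aged cohort.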